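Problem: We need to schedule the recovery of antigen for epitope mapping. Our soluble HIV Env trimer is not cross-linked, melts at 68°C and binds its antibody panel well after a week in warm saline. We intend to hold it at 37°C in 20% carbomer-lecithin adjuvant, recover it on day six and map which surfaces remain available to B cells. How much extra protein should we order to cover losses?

Likely difficulty: Extra protein may not help. In this adjuvant, even a thermostable unfixed trimer can lose all detectable antibody binding within three days. Apex and CD4-binding-site signals fall together, so day six may offer nothing to map. Scaling up from the saline result misses this.

Action: Before ordering, sample a small batch at 0, 2, 6, 12, 24, 48 and 72 hours. For a quaternary antibody and one that also binds monomer, calculate 100 × response / untreated starting response, within the linear range. Read late samples at the lowest practical dilution against an adjuvant blank, and run native gels. Schedule recovery while both binding and the trimer band remain.

If day six is essential, test saponin complexes, where you can expect roughly half the binding after a week. Alternatively, cross-link with glutaraldehyde and recheck the panel, since fixation can itself weaken apex binding. Size the order from a pilot of whichever formulation you choose. These expectations rest on few trimers, and yours may behave differently.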